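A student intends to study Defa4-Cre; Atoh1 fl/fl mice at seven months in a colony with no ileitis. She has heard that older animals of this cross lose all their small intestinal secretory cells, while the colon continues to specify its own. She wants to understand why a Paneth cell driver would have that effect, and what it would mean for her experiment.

Why can the loss reach other lineages?

Goblet, enteroendocrine and tuft cells also require Atoh1, so they can be lost wherever deletion reaches their precursors. What makes the loss broaden with age is uncertain. Occasional recombination in stem cells might create mutant crypts that accumulate. Chronic inflammation might also contribute, as the cross has been used in mice with TNF-driven ileitis.

Can she count on specificity in a colony without ileitis?

No, because the stem cell explanation would not require inflammation. She should plan for broad loss at roughly five months or older, and establish the timing and extent in her own animals, without assuming that younger ones are unaffected.

How should she decide what her experiment shows?

At seven months, she should compare small intestine and colon from mutants and Cre-negative littermates, using Alcian blue/PAS, lysozyme, and enteroendocrine and tuft cell markers. A normal colon alone settles nothing, since it is spared either way. If only Paneth cells are absent, she should make a Paneth-specific claim. If the others are depleted too, she should report small intestinal secretory cell loss.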